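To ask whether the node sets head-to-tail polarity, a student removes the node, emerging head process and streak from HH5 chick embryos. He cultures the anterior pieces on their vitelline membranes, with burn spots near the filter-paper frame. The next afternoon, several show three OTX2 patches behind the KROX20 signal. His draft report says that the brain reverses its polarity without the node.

Such stains arise when separated, loosely confined neural halves collide and protrude backwards into the open midline slot.

1. Is his conclusion justified? No, because movement alone can carry OTX2 behind KROX20.

2. What should he change? He should push the cut edges together, then burn membrane spots closely around the whole explant with a soldering iron at about 250°C.

3. What should follow? The midline should heal within about a day, with OTX2 in front. Only example movies and stains support this, so he should check by time-lapse imaging.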